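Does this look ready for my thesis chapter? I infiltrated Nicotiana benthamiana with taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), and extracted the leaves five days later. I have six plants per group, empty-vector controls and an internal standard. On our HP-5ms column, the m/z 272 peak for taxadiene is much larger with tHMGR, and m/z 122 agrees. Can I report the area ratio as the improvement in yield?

Not yet. HMGR, and especially tHMGR, raises a native compound in this plant that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Your whole gain could be that compound, and empty-vector controls cannot reveal it.

Infiltrate tHMGR without the synthase, acquire full scans, and look for m/z 218, 203, 175 and 147 on the peak's leading edge. If they appear, adjust the oven program until mixed tHMGR-only and synthase-only extracts give two peaks. Report a gain only if the resolved, synthase-dependent peak grows and matches taxadiene's spectrum.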